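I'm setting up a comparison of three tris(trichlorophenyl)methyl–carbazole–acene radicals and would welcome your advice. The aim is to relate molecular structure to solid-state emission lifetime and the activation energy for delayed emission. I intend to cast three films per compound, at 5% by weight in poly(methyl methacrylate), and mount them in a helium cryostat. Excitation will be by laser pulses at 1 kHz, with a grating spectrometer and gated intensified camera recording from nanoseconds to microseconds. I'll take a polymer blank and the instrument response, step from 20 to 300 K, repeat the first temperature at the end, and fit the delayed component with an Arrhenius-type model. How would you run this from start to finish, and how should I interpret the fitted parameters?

Delayed emission that speeds up on warming suggests thermal return from a dark, acene-triplet-based reservoir to the emissive doublet. That reading could be distorted if population accumulated between pulses. However, the attached radical relaxes the spin restriction that makes acene triplets long-lived, and even a 100 µs lifetime leaves under 0.01% after 1 ms. A gate just before the pulse at 20 K will reveal any carryover.

Dry the films thoroughly, record absorption and steady-state emission, and evacuate the cryostat. Collect the blank and instrument response, then choose a fluence at which decay shape is independent of power. Equilibrate at roughly 20 K intervals, extend logarithmically spaced gates until the signal reaches baseline, normalize by gate width, and finish with your 20 K repeat.

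Fit each film's delayed rate to k(T) = k₀ + A exp(−Eₐ/kBT). Here k₀ is temperature-independent decay, while A combines interconversion, spin statistics and doublet decay. For microsecond decays your design holds: read Eₐ as the effective barrier to leaving the reservoir, and interpret differences exceeding film-to-film scatter.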